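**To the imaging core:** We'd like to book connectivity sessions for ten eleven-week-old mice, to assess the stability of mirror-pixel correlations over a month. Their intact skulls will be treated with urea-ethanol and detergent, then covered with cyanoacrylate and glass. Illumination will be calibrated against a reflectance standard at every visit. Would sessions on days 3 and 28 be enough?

**Reply:** Lamp drift would ordinarily be the concern over that interval, but your calibration covers it.

Your schedule also assumes that an optical surface, made in one irreversible step, starts out sound and stays so. Self-hardening materials give you only a brief chance to remove faults, and a good first appearance says little about aging.

Your glue could seal in blind patches from the outset, each costing you the matching pixels across the midline. Separately, urea/detergent windows tend to start beautifully and deteriorate within about three weeks. With only two visits, a fading window could be read as fading connectivity.

We suggest dropping the pretreatment and using NOA61 alone under the glass, since you can fix defects at leisure before UV curing. Don't substitute EDTA, which doesn't measurably reveal more vessels. Start with a small central drop, add the coverslip, fill from its edges, and remove every bubble. Protect the eyes, cure until solid, and keep the window capped.

Not every lab sees the same advantage, and even NOA61 can haze mildly after two weeks. Please add bookings on days 0, 7, 14 and 21, so that you can track obscured area by speckle imaging and vessel visibility at 530 nm.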